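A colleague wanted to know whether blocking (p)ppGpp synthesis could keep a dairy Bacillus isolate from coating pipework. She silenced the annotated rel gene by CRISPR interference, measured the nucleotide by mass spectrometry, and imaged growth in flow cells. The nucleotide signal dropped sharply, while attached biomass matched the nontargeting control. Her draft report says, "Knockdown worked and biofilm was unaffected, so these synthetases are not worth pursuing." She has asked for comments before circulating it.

The conclusion reaches beyond the experiment. The falling signal shows that Rel contributes to the bulk pool. Another synthetase could contribute very little and still govern attachment. In Acinetobacter baumannii, for instance, losing the polyphosphate kinase PPK1B depletes polyphosphate and spares biofilm, whereas losing PPK1A impairs biofilm with little change in the pool. Silencing one gene has the same blind spot as deleting it.

The most important revision is to find and test the other copies. She should search the isolate's genome by protein similarity, include other enzyme families making this nucleotide, and establish which gene her guide silences. Bacillus species commonly carry small synthetases besides Rel.

Next she should silence each candidate, verify the knockdown, and score nucleotide and biomass separately. A strain with normal nucleotide levels must still go into the flow cell. If no single knockdown affects biomass, she should combine them to test redundancy. All strains need the same passage history and phase variant, if variants occur, and fresh cultures should be compared with passaged ones.

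If she can obtain an inhibitor verified against each purified isoform, she should use dose-response and growth curves to choose a dose that spares growth. The control and every knockdown then receive vehicle or inhibitor. The analysis is a two-way ANOVA with Tukey comparisons:

biomass = genotype + treatment + genotype × treatment.

The relevant strain should resemble the treated control and fall no further with treatment, provided the imaging could detect a further fall. A continued response suggests another target or incomplete silencing.

Finally, she should confirm the assignment with an independent allele or a guide-resistant complementing gene, and report by isoform and endpoint. The precedent rests on one strain, its mechanism is unknown, and other labs' results are mixed. She needs to check her own isolate before rejecting the family.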